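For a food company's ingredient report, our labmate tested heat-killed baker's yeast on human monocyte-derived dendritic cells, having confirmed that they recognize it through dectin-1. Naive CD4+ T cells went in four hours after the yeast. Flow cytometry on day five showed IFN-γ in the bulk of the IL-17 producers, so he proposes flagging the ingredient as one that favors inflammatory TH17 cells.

Compare four-hour with 48-hour priming in the same donors before flagging anything. TGF-β activation downstream of dectin-1 is slow, so early T cells miss a brake on IFN-γ, which can invert the apparent phenotype.

Also supplement some four-hour co-cultures with active TGF-β1 (20 ng/ml). Score co-producers as a percentage of IL-17+ cells. A drop with both the wait and the supplement implicates the assay's timing. The evidence comes from limited work with curdlan and Candida, so follow active TGF-β with reporter cells to confirm that 48 hours suits baker's yeast.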